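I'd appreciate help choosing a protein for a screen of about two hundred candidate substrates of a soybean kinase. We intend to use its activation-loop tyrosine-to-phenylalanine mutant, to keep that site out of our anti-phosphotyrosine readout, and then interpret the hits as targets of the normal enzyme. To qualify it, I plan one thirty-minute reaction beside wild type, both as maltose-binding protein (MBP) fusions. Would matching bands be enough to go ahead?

No, because your target list depends on the mutant standing in for wild type, and one endpoint with one tag cannot establish that. Arabidopsis SnRK2.6 Y182F phosphorylates itself and substrate as an MBP fusion, but barely does either when fused to glutathione S-transferase (GST). Wild type works both ways, and the mutant's failure to rescue plants matches the GST answer. The cause is unsettled and need not be the tag. Your kinase is a different one, so take this as a reason to check before screening.

1. Make wild type, mutant and a kinase-dead control as both MBP and GST fusions, and verify every sequence. Adding the second fusion is the most important change to your assay.

2. Run a short time course with equal molar amounts of all six on one gel. A late endpoint can let a weak enzyme catch up. Repeat from fresh preparations so that one bad batch cannot decide the matter.

3. From the linear portion, divide the mutant rate minus the dead rate by the wild-type rate minus the dead rate. Do this for each tag, once for autophosphorylation and once for substrate labelling.

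4. Report the ratio, naming the tags, when they agree within the spread between preparations. When they repeatedly differ, record a construct-dependent effect and regard the mutant as impaired. Cutting off the tags and reassaying is worth trying first, although altered folding may remain.

5. Before claiming that the tyrosine is unnecessary, put the mutant under its native promoter in a null background and compare it with a wild-type rescue at similar protein abundance. Failed rescue could reflect either catalysis or regulation. An aspartate or glutamate version is no shortcut, since these can kill activity where phenylalanine is tolerated.

Until the mutant passes these checks, screen with wild type and use a kinase-only control to account for its own signal.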